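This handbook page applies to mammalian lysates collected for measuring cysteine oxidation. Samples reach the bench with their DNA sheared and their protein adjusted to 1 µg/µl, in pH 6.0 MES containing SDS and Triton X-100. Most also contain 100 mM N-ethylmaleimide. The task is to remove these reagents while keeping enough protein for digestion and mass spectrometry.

Such samples arise because mildly acidic lysis limits artificial thiol oxidation. Clean them by SP3 bead capture.

1. Leave the pH alone, because roughly 90% or more should bind, even with N-ethylmaleimide.
2. Mix 200 µl with 40 µl of carboxylate magnetic beads (50 µg/µl) for five minutes to disperse them.
3. Shake with 400 µl of ethanol for five minutes. This probably aggregates denatured protein, explaining why charge and native solubility exaggerate expected losses.
4. Separate magnetically and run the supernatant on a gel to verify capture.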